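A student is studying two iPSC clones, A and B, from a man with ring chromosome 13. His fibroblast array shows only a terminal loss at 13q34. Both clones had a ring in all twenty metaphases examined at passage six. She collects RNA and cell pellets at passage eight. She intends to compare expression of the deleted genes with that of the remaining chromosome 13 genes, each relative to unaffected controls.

1. What must she measure before grouping the genes, and why?

She must run SNP copy-number arrays on both passage-eight pellets and compare them with the donor's profile. Rings can break and rearrange in iPSCs despite stable fibroblasts. Twenty ring-bearing metaphases show that a ring was present earlier, but reveal little about its contents.

2. Suppose a segment outside the donor's deletion has a calibrated log2 ratio L of −1 in A and −0.3 in B. How should she label it?

Mean copy number is C = 2 × 2^L. Clone A has one copy, although the donor's array implied two. Clone B averages about 1.6, consistent with loss in roughly 40 percent of cells (f = 2 − C). If that differs from two beyond noise, she should use 1.6 or exclude the segment.

3. If a clone matches the donor, can she reuse its labels at passage twenty?

She can do so only after testing DNA from that harvest, including heterozygosity, because cells may discard the ring and duplicate the normal homologue. Evidence is too limited to predict which rings will last.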